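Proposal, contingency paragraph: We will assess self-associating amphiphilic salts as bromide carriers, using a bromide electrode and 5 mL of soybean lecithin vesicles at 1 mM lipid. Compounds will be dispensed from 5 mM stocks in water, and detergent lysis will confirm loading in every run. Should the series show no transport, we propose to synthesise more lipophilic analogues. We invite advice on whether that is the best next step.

Review: Empty vesicles are the first explanation that most readers would offer, but the lysis step would expose them. My reservation is that the fallback changes the molecule before changing its delivery. Where compounds form aggregates, measured performance may belong partly to the solution in which they were prepared.

Here a failure from water would trigger months of possibly needless synthesis. In chloride-electrode work, certain urea-carboxylate salts are active from DMSO and apparently inactive from plain water. I can only suspect the same for bromide. Findings vary between laboratories, and the solvent gap is unaccountably absent for some salts in a pH-gradient assay using 95:5 water/ethanol.

Please make 5 mM in neat DMSO the default, starting with a direct 100 µL addition and escalating against matched blanks. Include a comparison with both aqueous solvents at equal dose on one vesicle batch, and specify stock solvent and concentration with each potency. Begin synthesis only once the aqueous negatives have also failed from DMSO.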